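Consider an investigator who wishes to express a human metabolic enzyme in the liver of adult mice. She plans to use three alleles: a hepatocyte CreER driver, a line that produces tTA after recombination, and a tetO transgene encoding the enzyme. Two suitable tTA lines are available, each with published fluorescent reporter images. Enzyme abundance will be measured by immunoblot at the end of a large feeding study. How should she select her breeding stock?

The conventional choice is the line with the best reporter signal, but that signal comes from a different responder. In some inducible crosses in mouse brain, the Cre-to-tTA converter favored by reporter results yields no detectable target protein, while another converter works. This is reason enough to test a liver cross before investing in it.

The test uses all three intended alleles. About four triple transgenics receive tamoxifen, and about four remain uninduced. Two weeks after dosing begins, liver extracts are blotted with an antibody specific to the human enzyme, together with positive and nontransgenic lysates.

A band in uninduced animals calls for testing mice that lack CreER. A band confined to the positive lysate calls for confirming genotypes and assaying stop-cassette excision by PCR. Where excision has failed, induction and the driver are examined. Where it has occurred, tTA and the responder are examined, or the other converter is tried in the same way. The investigator should expand whichever cross supplies enough enzyme and does so only after induction.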